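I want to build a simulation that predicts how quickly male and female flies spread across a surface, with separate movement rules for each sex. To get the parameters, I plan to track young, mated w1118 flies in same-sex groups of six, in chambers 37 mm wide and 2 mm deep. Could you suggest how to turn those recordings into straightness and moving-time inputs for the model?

Collect the inputs at 3 mm instead. A 2 mm ceiling reduces straightness and raises central moving time, with females' overall locomotor shift about one and a half times males' when scaled to normal variation. Your simulation would inherit that unequal response as a built-in sex difference. Estimate parameters separately for the centre and the 3 mm border, since pooled values conceal some effects. Average over the flies in each single-sex video, which makes swaps largely unimportant, and fit each sex's rules to those means, stating the height used.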